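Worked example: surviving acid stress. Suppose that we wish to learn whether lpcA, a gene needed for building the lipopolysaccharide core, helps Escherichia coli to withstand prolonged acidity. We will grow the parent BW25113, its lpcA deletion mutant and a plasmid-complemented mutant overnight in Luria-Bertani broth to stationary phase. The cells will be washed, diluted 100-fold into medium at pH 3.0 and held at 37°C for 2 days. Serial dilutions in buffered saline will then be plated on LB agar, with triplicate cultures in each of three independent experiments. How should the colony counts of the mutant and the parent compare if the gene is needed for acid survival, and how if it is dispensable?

Let's start with what a colony tells us: a cell survived two days at pH 3.0 and then resumed growth. Without lpcA, E. coli cannot make the heptose for its LPS core, so it has a truncated LPS and a leaky outer membrane. That could plausibly matter in acid, but we should check whether anything else could lower the count.

First, might the mutant grow poorly and enter the acid at a lower density or an earlier growth stage? Stage matters, because exponential cells are far more acid-sensitive than stationary ones. However, heptose-deficient K-12 strains grow reasonably well in LB, and an overnight culture gives them time to reach stationary phase. We might see roughly a twofold difference in starting density, whereas a convincing survival defect would be tenfold or more. Plating at time zero lets us divide that difference out.

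Second, could we undercount living mutants? These deep-rough cells tend to clump and are sensitive to bile salts and detergents. But we are diluting in buffered saline, which ends the acid exposure, and recovering on nonselective LB. With thorough mixing, clumping should have a small effect, much of it shared by the time-zero count. Neither concern is likely to mimic a loss of orders of magnitude.

So we can read the experiment directly, expressing each count as a fraction of that culture's starting count. If lpcA is needed for acid survival, the mutant will give far fewer colonies than the parent, possibly none, and the complemented strain will return towards the parent's level. If it is dispensable, all three will have similar surviving fractions, even though all may decline substantially over two days. A defect rescued by the plasmid would show that lpcA supports acid survival, most likely through its role in building an intact envelope.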